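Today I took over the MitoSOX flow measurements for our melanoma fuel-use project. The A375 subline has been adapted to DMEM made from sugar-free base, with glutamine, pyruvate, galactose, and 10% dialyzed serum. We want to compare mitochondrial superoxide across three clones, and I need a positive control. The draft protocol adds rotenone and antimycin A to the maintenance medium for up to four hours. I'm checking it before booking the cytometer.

I'll put the inhibitors directly into the maintenance medium, as drafted. The case that would make me hesitate is a glycolytic line treated for 4–6 hours with glucose present. There, even large doses can leave MitoSOX almost flat, and it takes inhibitors plus glucose removal to get the strong rise that neither gives singly. But our base has no glucose, none is added, and the serum is dialyzed. A separate withdrawal step would remove nothing.

So this is routine. I'll use 0.5 µM rotenone and start with 1–10 µM antimycin A, keeping the lowest dose that works. Then I'll incubate with 5 µM MitoSOX for 30 minutes, wash, and go straight to the instrument.

Cells living on these fuels rely on their mitochondria, so four hours of blockade could be too harsh. I'll sample earlier too and gate out dead cells.

Published experience with this control is uneven, so I'll verify that each clone's live-cell median rises clearly above its vehicle well before relying on it.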